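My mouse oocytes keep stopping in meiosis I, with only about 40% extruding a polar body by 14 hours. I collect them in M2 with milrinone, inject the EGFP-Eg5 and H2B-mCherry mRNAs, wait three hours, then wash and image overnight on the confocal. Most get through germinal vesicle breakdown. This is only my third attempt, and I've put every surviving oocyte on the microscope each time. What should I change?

I'd suspect imaging stress first, but you need controls. Next time, split injected and uninjected oocytes between microscope and incubator, about 15 per group. Expect roughly 80% extrusion in healthy controls.

1. If only imaged groups stall, minimize laser power, take stacks every 10 to 15 minutes, and verify 37°C in the drop under oil. Use M2 without CO2, or M16 with 5%.
2. If injected groups stall in both places, suspect excess Eg5. Dilute its mRNA three- to fivefold, and compare H2B alone and buffer injections.
3. If everything stalls, use fresh medium and oil, select fully grown oocytes, and wash through five drops. Milrinone carryover is unlikely given normal breakdown.

Score again at 18 hours to distinguish delay from arrest.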